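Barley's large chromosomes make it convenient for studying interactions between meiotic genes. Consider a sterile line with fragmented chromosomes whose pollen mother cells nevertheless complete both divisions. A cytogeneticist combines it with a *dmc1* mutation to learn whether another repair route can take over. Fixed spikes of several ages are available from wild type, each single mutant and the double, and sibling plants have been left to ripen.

Most people would first count metaphase I cells with fourteen smooth univalents and call them repaired. That count can greatly exaggerate rescue, because broken chromatids may look continuous until they leave their sisters. Cohesion is the likely reason, although this is untested and the size of the effect must be measured in barley.

The verdict should rest on anaphase II to early telophase II. Find at least 50 such cells per genotype across several plants. Tally metaphase II separately, as sisters are still attached then. Record bridges and fragment numbers, ignoring unequal distribution of whole chromosomes.

Calculate fragmented cells divided by scored cells for every plant, both at this stage and in meiosis I. A rise between divisions greater than that in *dmc1* suggests concealed damage. Then count grains per spike. Full rescue should approach the fertility of *dmc1*, however low that is.

Accept restored repair only when breaks demonstrably form and late fragmentation remains near the *dmc1* level. If nearly all late cells are fragmented, repair is still defective, though fewer fragments may indicate partial repair.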